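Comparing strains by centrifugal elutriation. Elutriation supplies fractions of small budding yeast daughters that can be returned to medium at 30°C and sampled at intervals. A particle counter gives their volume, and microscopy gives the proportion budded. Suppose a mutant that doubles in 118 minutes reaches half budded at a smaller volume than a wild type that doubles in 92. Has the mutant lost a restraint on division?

Volume cannot settle this. Wild-type daughters born equally large average nearly the same time to budding across media giving doubling times of 86–124 minutes, so slower growth alone produces smaller budding cells.

The comparison needed is minutes since birth at equal birth size. Since an elutriation clock starts at collection, film daughters from birth, bin them by newborn volume, and compare the strains' median G1 durations within bins, checking volume gain alongside. Treat the mutant as a candidate for inhibitor loss when it takes less time as well as gaining less.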